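A veterinary virologist would naturally assume that a failed influenza typing reaction means too little virus. Yet primers established mostly on bird strains can fail on heavily loaded pig samples from which another viral gene amplifies. The pig lineages probably differ where the primers bind.

A spectroscopist might similarly read two tidy peaks as all of a calcium indicator in red cells. But some calcium-loaded indicator, probably stuck to protein, gives a signal too broad to see at room temperature. In both cases, material seems scarce because it is in a form that the method registers poorly.

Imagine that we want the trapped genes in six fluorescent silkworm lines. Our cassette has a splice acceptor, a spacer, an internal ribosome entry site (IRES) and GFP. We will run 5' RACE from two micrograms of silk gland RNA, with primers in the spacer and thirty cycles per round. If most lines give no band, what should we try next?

Everything here hangs on one region surviving, and a target without it stays invisible however abundant it is. Fluorescence, like that second viral gene, says our target exists. A spacerless message would be our missing peak, and we would wrongly blame low expression. Warming helps reveal that peak, but no change of conditions restores an excised sequence.

A mosquito trap is known to fluoresce while splicing past its intended acceptor to a cryptic one beside the reporter, dropping spacer and IRES. To test that suspicion in silkworms, make fresh cDNA from a primer about 250 bases into GFP's coding sequence, and nest at about 150 and 75. Keep the small bands, sequence them, and read back from GFP to see where the host exon really joins.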